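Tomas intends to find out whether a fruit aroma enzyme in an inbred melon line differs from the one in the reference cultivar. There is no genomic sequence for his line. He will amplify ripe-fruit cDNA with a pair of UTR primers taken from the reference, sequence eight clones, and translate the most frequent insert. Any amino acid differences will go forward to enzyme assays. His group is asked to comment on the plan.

Add a second RT-PCR with a different forward primer before choosing any insert. Eight clones from one reaction can agree perfectly and still represent a minor transcript. This is known at PEP1 in the inbred Arabis alpina accession Dor, where two copies of the first exon give two coding sequences and changing the forward primer reverses the majority. It is not established for this melon gene, but the locus is unsequenced in his line, and the check costs far less than assaying the wrong protein.

Tomas should use the same cDNA and reverse primer, and keep the two reactions in separate tubes so that any disagreement stays visible. The first position to try for the new primer is just upstream of the start codon, where alternative transcripts are likely to share sequence. He should send both products for direct Sanger sequencing, reading backwards from a shared downstream exon so that the opening codons are covered.

If the traces contain different bases or mixed peaks, he should clone both products and tally them separately. Mixed peaks alone do not demonstrate a duplication, because splice variants produce them too. He should read 29 clones per product, which gives a 95% chance of catching a form present at 10%, and keep rare ones, especially those with an unusual UTR. Sequencing the genomic locus with about 10 kb upstream is one way to establish where each form comes from.

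Should he need to know which form predominates in fruit, clone counts will not tell him, however many he collects. One option is 5′ RACE from a shared exon, which avoids a gene-specific forward primer, with any other tissues handled separately.

The two traces therefore decide his next move. If they are clean and identical, he should accept the sequence provisionally and compare its translation with the reference. If they are not, he should trace the forms to the genome and compare each encoded protein before choosing what to assay.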